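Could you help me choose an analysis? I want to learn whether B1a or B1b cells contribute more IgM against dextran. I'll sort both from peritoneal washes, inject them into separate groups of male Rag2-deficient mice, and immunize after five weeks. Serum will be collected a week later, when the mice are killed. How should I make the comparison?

Start from the fact that you choose the cells six weeks before you measure their product. Anything that grows or changes in between can leave a group holding cells it wasn't meant to have, and comparing groups then misassigns the credit.

Your B1a group is the one to watch. It can develop a CD5-negative population, by an unresolved route, and respond as well as the B1b group even if the subsets differ. Experience varies among labs, and dextran may behave differently, so check.

Lavage each mouse when you bleed it, and count the live cells. Define B1 cells independently of CD5, then divide them into positive and negative and calculate both numbers. Plot dextran-specific IgM against each number and calculate Spearman correlations. Inspect the trends within each group too, because a gap between groups can produce a pooled correlation by itself.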